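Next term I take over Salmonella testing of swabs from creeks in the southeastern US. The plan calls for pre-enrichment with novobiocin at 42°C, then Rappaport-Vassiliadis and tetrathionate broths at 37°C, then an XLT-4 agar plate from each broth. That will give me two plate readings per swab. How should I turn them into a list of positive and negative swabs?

Two negative readings won't settle a swab. With these creeks and culture conditions, both broths miss some Salmonella, and stopping there can cost me roughly one positive in five, or more.

I need a plate that skips the broths. At biosafety level 2, I'll streak each pre-enrichment onto XLT-4 on transfer day and incubate it at 37°C for 24–48 hours. When both broths fail, I'll purify that plate's suspect colonies and confirm them with Salmonella antiserum. A confirmed isolate from any route puts the swab on my positive list.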